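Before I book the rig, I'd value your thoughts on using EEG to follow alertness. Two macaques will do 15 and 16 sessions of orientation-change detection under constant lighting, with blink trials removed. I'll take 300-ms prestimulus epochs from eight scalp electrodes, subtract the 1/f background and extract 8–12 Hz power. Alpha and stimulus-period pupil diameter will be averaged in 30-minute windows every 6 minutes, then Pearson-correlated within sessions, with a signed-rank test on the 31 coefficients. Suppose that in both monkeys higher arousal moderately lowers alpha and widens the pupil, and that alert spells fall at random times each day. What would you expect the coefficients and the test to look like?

Your windows overlap by 80%, so it helps to ask what unrelated signals would produce. A three-hour session holds only about six independent windows, and chance correlations of roughly ±0.4 or ±0.5 would be common. However, smoothing widens that scatter without favouring either sign. Your test uses one coefficient per session, so it would remain centred on zero. A bias needs a trend that repeats daily, such as drying electrodes alongside steadily shrinking pupils. Randomly timed alert spells supply no such trend, and correlating alpha with pupil from other days would reveal one.

Scalp power also responds to muscle and eye activity, while pupil responds to light. Constant lighting, blink rejection and background subtraction make a dominant shared artefact unlikely. Your 300-ms epochs resolve only about 3 Hz, which blurs the alpha band, but averaging many trials should preserve its slow changes.

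I would expect mostly negative coefficients in both monkeys, with a median of roughly −0.3 to −0.5, wide scatter and several positive sessions. With a standard error of roughly 0.08 across 31 sessions, the signed-rank test should be clearly significant, probably below 0.01. That would support alpha as an index of slow alertness changes in these two animals, so I would book the rig.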